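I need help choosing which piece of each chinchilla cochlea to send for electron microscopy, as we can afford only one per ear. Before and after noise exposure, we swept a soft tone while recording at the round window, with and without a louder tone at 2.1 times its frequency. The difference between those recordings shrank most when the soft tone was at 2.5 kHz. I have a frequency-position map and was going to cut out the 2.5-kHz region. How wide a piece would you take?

Your louder tone was at 5.25 kHz, and that is where to center the piece. It saturates hair cells near its own place, so the difference reports on them. They carry the soft tone's currents nearly in phase, whereas currents at the 2.5-kHz peak largely cancel.

Replot the decibel loss in the complex difference against the louder tone's frequency, and convert the dip's edges to positions to set your width. Cutting at 2.5 kHz would land about an octave too far apically. Validation is sparse, so check against compound action potential threshold shifts before cutting.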